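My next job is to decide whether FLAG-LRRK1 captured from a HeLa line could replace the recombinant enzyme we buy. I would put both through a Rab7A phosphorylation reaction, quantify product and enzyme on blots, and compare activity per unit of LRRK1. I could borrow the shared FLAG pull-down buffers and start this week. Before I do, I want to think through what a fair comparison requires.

A rushed result could blame the cell line for activity lost in my own buffer. FLAG lysis buffers often contain 1% Triton X-100, which leaves GFP-LRRK1 from HEK293 cells less active than 0.3% CHAPS or 1% digitonin does. Protein recovery is similar, so dividing by the LRRK1 band would not correct that loss. The effect has not been established for a FLAG tag or HeLa cells, but CHAPS is a cheap substitution and I will use it.

That means making my own lysis buffer with 0.3% (w/v) CHAPS and phosphatase inhibitors, along with washes that contain no Triton. Both enzymes will get 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Kinase-inactive LRRK1 will show me the background.

My measure will be (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal, with reactions and exposures kept linear. I won't demand a perfect match to the purchased enzyme. I will judge whether the line supplies enough activity for our assays from the CHAPS preparation.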